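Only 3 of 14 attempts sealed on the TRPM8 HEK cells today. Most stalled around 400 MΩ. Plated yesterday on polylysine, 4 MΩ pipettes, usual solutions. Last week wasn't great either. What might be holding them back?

With two poor weeks, I'd suspect the cells first, though dirty tips or a pressure leak can stall seals too. Try a neighbour's healthy cells on your rig. If they seal, start with the first item, and otherwise with the other two.

1. The culture may be tired or stressed by TRPM8 activity. Keep dishes at 37°C until needed, avoid cold bath, and pick smooth, isolated cells. If that fails, test for mycoplasma and thaw an early passage.
2. The tips may be fouling. Pull fresh pipettes, filter both solutions at 0.22 µm, and keep positive pressure on until contact. Check that the internal is about 10 mOsm below the bath.
3. The holder may leak. Replace its gaskets if a plugged pipette won't hold pressure for a minute.

When a seal stalls, release suction and wait a minute at -70 mV.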